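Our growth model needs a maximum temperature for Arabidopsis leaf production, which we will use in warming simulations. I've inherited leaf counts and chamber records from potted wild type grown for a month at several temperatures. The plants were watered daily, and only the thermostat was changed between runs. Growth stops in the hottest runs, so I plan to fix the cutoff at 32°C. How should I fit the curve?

Leaf production above about 32°C depends on humidity as well as temperature. Humid air permits vegetative growth at 36°C, whereas watered plants may stall at 60% relative humidity, so your cutoff could be roughly 4°C too low. Check the chamber records before fitting. If the hot runs were below 80%, repeat them at 80% or higher throughout, verified at plant height. Include the original humidity for comparison, since the threshold rests on limited experience. Fit the maximum from the humid runs, and state the humidity to which it applies.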